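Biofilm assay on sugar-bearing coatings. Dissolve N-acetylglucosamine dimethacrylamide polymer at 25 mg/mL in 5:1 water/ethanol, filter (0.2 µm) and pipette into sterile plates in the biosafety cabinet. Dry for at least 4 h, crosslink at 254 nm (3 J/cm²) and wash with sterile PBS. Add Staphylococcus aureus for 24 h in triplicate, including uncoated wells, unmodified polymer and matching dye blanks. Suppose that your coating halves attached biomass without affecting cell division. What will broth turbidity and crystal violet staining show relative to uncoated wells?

Let's first ask whether anything besides our S. aureus could grow. The ethanol is too dilute to sterilize, but we filter the solution, dry it in sterile plates in the cabinet and give it a heavy germicidal UV dose. A survivor would then have to compete with a deliberate inoculum to shift either reading, so contamination is very unlikely to matter.

Next, the coating could retain crystal violet and hide part of the reduction. Our matching dye blanks measure that background, so we can subtract it.

Finally, where do the cells that fail to attach go? They keep dividing in the broth. They could raise its turbidity noticeably if the biofilm held a large share of the population, but in an ordinary well most cells are suspended or loosely settled already.

So we expect turbidity about equal to that of uncoated wells, perhaps slightly higher in withdrawn broth, and blank-corrected crystal violet at roughly half, within the reader's linear range. That pattern indicates reduced attachment without growth inhibition, and the unmodified polymer tells us how much of it we owe to the sugar.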